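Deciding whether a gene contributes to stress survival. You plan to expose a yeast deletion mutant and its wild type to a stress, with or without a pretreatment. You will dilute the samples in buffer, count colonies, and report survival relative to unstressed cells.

Check the buffer first. Lactate-grown Candida albicans tps1Δ cells lose viability in PBS; other strains need testing. Normalizing cancels such losses only if stressed and unstressed cells lose equal fractions.

Hold both strains, from every treatment, for 20 minutes in buffer and in fresh medium, then plate. Judge the mutant's shortfall against the wild type's, since cells can divide in medium.

Keep the buffer if counts stay close to medium and the mutant never fares worse. Otherwise, test 1 M sorbitol. Call the gene dispensable only using a diluent that passes.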